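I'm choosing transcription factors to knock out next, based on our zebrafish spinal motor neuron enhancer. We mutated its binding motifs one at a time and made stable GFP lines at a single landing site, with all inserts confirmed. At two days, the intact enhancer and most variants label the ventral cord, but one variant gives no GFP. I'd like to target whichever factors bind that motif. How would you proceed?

Before choosing knockouts, confirm that this line still has motor neurons. Their loss or altered identity could mimic a required motif, despite confirmed inserts, one landing site and fluorescent sister lines. Co-stain two-day embryos for GFP and Islet1/2 beside the intact-enhancer line, scoring the ventral cord because dorsal sensory neurons also stain. If motor neurons look normal but lack GFP, pursue the motif's binding factors. If ventral Islet staining is also missing, report the variant as inconclusive, and examine a second marker and an independent line before building on it.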